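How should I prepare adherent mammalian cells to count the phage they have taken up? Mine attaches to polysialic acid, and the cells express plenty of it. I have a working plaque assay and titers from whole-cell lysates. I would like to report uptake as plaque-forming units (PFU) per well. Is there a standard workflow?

Your result depends mostly on clearing the cell surface. If outside phage outnumbers inside phage a hundredfold, leaving 1% behind doubles your answer. Low-pH glycine can harm cells without releasing everything, and proteases leave some particles infectious.

Let free receptor compete the phage off. After two medium rinses, cover the cells with medium containing 1 mg/mL polysialic acid, sold as colominic acid sodium salt, for five minutes at 37 °C in 5% CO₂. Do this three times with fresh solution. Follow with five PBS washes, brief trypsinization, pelleting and two more washes.

Lyse for an hour at room temperature in 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, having checked that your phage tolerates this. Always carry matched cells through everything except lysis, and report lysed PFU minus unlysed PFU. If the unlysed share is substantial, add rounds or competitor before believing the number.

Support for this approach is narrow, so verify that cells loaded at 4 °C, which only bind phage, strip to background.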